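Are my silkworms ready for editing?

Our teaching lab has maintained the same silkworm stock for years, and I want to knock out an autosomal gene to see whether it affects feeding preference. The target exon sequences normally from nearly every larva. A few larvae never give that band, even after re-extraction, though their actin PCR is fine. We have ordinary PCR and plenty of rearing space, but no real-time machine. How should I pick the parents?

Best answer: A sequencing trace is made from whichever chromosomes your primers can copy. If one has lost the exon, its partner still supplies a flawless read. If both have lost it, you get an empty lane with normal actin. Your stock could therefore contain a mutation already, with carriers among the larvae that sequenced well.

Rear the bandless larvae separately and try amplicons along the gene to distinguish a deletion from a primer mismatch. If a stretch is missing, find retained sites on either side, amplify across the gap and sequence the junction. Then test every prospective parent with both junction and exon primers. An exon band alone means intact, both bands mean carrier, and a junction band alone means homozygous deletion. Validate this with mixed normal and deletion DNA, and include that mixture in every run.

If the junction proves elusive, mate each candidate to a confirmed deletion homozygote and genotype eight offspring, always with actin. Any offspring lacking the exon exposes a carrier. The chance of missing one is 0.5⁸, about 0.4%, assuming equal survival. Moths are short-lived, so mate candidate males to their intended partners too and track each egg batch, remembering that the mothers also need clearing. Found your lines only from parents shown to have two intact copies.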